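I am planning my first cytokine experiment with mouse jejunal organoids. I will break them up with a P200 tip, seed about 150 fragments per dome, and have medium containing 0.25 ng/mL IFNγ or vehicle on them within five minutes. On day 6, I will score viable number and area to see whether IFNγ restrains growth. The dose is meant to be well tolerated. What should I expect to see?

You may well see fewer organoids in the treated domes, and it would be easy to call that restrained growth. However, a dose these cultures otherwise tolerate can reduce establishment in the first minutes after mechanical passaging. Your schedule would blend that loss with whatever happens to growth afterward.

The change that matters most is to start all the domes in ordinary growth medium. Leave them for at least 90 minutes before introducing IFNγ or vehicle. At 0.25 ng/mL, that avoids the fall in day 6 viable counts, at the price of missing the earliest responses.

One convenient plan is to count the seeded fragments on day 0, begin treatment at 24 hours, and remove it four days later. On day 6, report viable organoids per seeded fragment alongside area per organoid. If stem cells matter to you, measure them too, because five days of IFNγ can lower the Lgr5-positive proportion and four days is not known to be safe.

For your growth question, seed without IFNγ and dose the next day.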